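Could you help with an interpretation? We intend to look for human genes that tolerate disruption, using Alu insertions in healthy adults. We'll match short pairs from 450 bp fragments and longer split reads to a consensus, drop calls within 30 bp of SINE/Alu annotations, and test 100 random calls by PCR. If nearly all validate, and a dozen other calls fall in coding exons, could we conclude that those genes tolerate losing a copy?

Not from that alone. You would be checking the whole list and drawing conclusions from an unusual corner of it. Where true events are very rare, a minor class of error can supply much of what you see, while a random sample misses it entirely.

Real coding Alu insertions are that rare, and your filter admits two kinds of error. Alu descends from 7SL RNA, whose genes and pseudogenes yield reads matching the consensus. They are labelled srpRNA, so your selection leaves them exposed. Also, normal pairs from the tails of the fragment distribution can make an intronic reference Alu look like an insertion hundreds of bases off, perhaps in an exon. You could declare a gene tolerant when both copies are intact.

First exclude every candidate within 200 bp of a 7SLRNA annotation. This should cost very few calls overall, but may matter greatly to your dozen. Next, remove calls supported solely by pairs within one fragment length of a reference Alu, using the upper end of your measured sizes. Spare those with uniquely anchored long split reads from this second mask. Then test each surviving coding candidate by its own PCR before saying anything about its gene.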